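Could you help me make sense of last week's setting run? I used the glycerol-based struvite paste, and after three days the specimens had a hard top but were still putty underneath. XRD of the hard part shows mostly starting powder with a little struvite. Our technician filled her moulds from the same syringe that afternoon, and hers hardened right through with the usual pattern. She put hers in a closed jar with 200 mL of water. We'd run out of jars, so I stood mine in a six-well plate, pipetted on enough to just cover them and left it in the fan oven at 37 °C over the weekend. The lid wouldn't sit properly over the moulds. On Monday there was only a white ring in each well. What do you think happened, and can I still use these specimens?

Your specimens almost certainly dried out before they could set. The paste hardens as water moves in and glycerol moves out, and struvite itself takes up six waters per formula unit. With a loose lid in a fan oven, that shallow layer probably evaporated within hours, leaving dissolved salts as the white ring. The hard top is mostly a dried crust, which fits the XRD, and your technician's result shows that the paste was fine.

The small volume would have hurt even without evaporation, because glycerol builds up in the water and slows the exchange. A better lid alone may therefore not be enough.

I wouldn't use these for strength, setting time or phase data. They may well harden if you immerse them now, but they have an uncontrolled curing history and have lost some soluble reactant to that ring. They would do for practice, so soak one for three days and cut it open if you want to find out.

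For the repeat, copy her conditions, with 200 mL of water and the same number of specimens per vessel. Any clean, tightly closing container will do, including a polypropylene food box. Warm the water to 37 °C first, cover the moulds by a couple of centimetres and, if they are open at both ends, raise them on plastic mesh so that water reaches the underside. Mark the level and check it the next morning. The fan oven is fine once the container is sealed.

Include a spare to split at three days, and check that it is hard right through before taking out the others. If it is still soft, demould the rest if you can and give them a few more days in fresh water, noting the extra time. For XRD, sample both top and bottom and dry the pieces at room temperature, since struvite can lose water and ammonia on heating.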